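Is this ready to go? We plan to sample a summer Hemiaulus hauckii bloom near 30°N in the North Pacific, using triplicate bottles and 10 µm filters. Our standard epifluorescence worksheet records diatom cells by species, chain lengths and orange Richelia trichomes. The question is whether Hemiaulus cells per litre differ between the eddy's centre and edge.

One item on your worksheet is recognised by colour alone, and a tally of that kind falls short whenever the target comes in another colour. It may well happen here, since Richelia in these blooms can be red and invisible on filters. Anyone measuring the symbiont would need live cells crushed on glass.

Your comparison, though, uses only the diatoms, which are identified by shape and counted whether or not anything shows inside them. Missing every symbiont would leave your answer unchanged. Go ahead with the filters, record the volumes, count individual cells within the chains, and compare centre with edge using bottles as replicates.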